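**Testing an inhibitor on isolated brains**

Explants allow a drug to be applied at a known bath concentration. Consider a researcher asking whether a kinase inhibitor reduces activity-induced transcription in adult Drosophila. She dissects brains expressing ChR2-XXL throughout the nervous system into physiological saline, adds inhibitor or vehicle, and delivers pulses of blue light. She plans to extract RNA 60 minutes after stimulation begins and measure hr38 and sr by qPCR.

The collection time in such an experiment is chosen according to the stimulus. Dissected fly brains depolarized with high KCl respond slowly, showing weak markers and mostly stress transcripts after an hour, and should be collected at about 90 minutes. The brains here are also dissected, but they are stimulated optogenetically. Light-driven explants show clear marker induction within an hour, so the planned 60 minutes is appropriate.

The work proceeds in the standard way.

1. Dissect under dim red light to limit unintended activation of the channel. Distribute brains among four groups: vehicle in darkness, vehicle with light, inhibitor in darkness and inhibitor with light. Prepare at least three independent pools for each.
2. Give all groups the same solvent concentration and time in saline. Lyse an additional set directly after dissection to show whether incubation alters the baseline.
3. Illuminate the stimulated groups with identical pulses, staggering the dishes so that each can be lysed exactly 60 minutes after its light begins.
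4. Extract RNA, remove genomic DNA and reverse-transcribe equal amounts. Amplify hr38 as the main marker, together with sr and a stable reference gene.
5. Subtract the reference Ct from the target Ct to obtain ΔCt. For vehicle and inhibitor separately, calculate the cycle shift as the mean dark ΔCt minus the mean illuminated ΔCt. With efficient primers, fold induction is 2 raised to that shift.
6. Confirm that the vehicle shift clearly exceeds the spread among replicates, and then test whether the inhibitor shift is smaller.

A shift reduced by one cycle corresponds to a halving of induction. The dark groups show whether the drug also changes resting expression. Any conclusion applies to the brain as a whole, since particular cell types may not induce these markers at all.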